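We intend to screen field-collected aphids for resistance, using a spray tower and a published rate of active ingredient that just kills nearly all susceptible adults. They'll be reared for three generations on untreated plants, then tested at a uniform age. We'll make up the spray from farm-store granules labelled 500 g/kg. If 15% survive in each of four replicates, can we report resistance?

The familiar worry is that field insects vary in age and previous exposure, but your rearing takes care of that. What remains is a yes-or-no verdict that rests on one commercial product being as described. Near a threshold, a modest difference between supplies can flip the classification, and it flips the same way on every repeat. Microbiologists meet this with the oxidase colour test: for unknown reasons, one bacterial isolate can be positive with one brand and negative with another, and end up misidentified.

Your granules could likewise misclassify the aphids. An understrength pack may leave susceptible animals alive in all four replicates, and you would announce resistance that doesn't exist. Whether it could explain 15% depends on how steep their dose response is.

Pesticide packs can fall about a quarter short of their declared content, or exceed it, so establish the exposure first. Send three representative portions for validated chromatography and prepare the spray from the content found. Analyse a sample taken while loading, and promptly weigh sprayed discs, taking 1 µL/cm² as 100 L/ha. If the analysis must wait, freeze aliquots with spiked stability controls. Treat survival as evidence of resistance only once measured concentration times measured deposit reaches the published rate.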